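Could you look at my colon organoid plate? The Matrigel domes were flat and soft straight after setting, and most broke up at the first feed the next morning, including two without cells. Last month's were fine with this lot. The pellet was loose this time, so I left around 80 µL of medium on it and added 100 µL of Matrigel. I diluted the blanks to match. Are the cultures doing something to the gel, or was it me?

It was almost certainly the dilution. Adding 100 µL of Matrigel to 80 µL of medium gives about 55%, or less counting the pellet, which can be too weak for domes. The matching blanks failed too, so your cultures aren't to blame.

Next time, respin a loose pellet at 300 to 400 g for five minutes at 4°C and remove the last liquid with a P20. Aim for at least 75% Matrigel, so 80 µL of leftover medium would need 240 µL. Plate 20 to 30 µL domes on a prewarmed plate, set for 20 minutes at 37°C, and add warm medium down the wall. If an undiluted blank also fails, try a fresh aliquot.

You can probably rescue these organoids today by collecting everything in cold medium, spinning and re-embedding.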